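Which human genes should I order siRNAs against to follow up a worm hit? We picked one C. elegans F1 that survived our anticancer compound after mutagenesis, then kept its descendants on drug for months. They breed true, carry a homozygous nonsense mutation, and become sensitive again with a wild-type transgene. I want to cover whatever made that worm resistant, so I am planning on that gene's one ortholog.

Your order may be a gene short. Rescue suggests a recessive allele, yet your F1 was presumably heterozygous. It may have survived through a second heterozygous loss of function in the same pathway. Once your nonsense allele became homozygous, that partner was dispensable, and it could vanish if its homozygotes leave no offspring.

Sequence your earliest unbackcrossed freeze beside the parent, keeping heterozygous calls, even in essential genes. Evidence for such losses is thin, so check whether rebuilt double heterozygotes survive the original dose while single heterozygotes fail. If so, order both orthologs.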